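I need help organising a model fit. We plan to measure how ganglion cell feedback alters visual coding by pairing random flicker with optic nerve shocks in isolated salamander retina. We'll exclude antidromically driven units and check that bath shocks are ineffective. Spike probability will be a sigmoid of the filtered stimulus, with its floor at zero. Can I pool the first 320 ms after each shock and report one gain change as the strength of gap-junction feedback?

Pooling supposes that everything following a perturbation has a single cause. A powerful stimulus can engage a circuit and perhaps also make cells fire more readily on their own account. A model with only one adjustable effect will fold both into it.

Your window combines tens of milliseconds of excitation with a much longer suppression. With the floor fixed, spikes unrelated to the flicker could pass for increased gain or mask a real decrease. You would also be attributing them to junctions, which neither your exclusion rule nor your bath check justifies.

In salamander, blocking gap junctions spares the excitation while usually eliminating the suppression. The former may partly come from a transient change in intrinsic excitability, although that is unconfirmed. They also affect coding differently: excitation mainly lifts the sigmoid's floor, and suppression lowers its ceiling.

Fit a separate curve at each delay, with both bounds free. Report a lifted floor as nonspecific firing and a lowered ceiling as reduced gain. To attach a mechanism to either, add runs of 100–200 shocks in darkness, before and during 100 µM meclofenamic acid, following the same cells with baseline rates above 1 Hz. Check that suppression is lost, and reserve the term "gap-junction feedback" for the phase that the drug removes.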